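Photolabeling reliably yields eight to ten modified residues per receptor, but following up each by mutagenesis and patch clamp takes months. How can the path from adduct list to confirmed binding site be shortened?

The biggest saving comes from ranking the adducts by competition and saturation before making any mutants, then testing pockets instead of individual residues. Eight to ten adducts often reduce to one or two sites plus scattered surface labeling.

Titrate the probe across its active range, for example 3, 10, 30 and 100 µM. Then run probe alone, two or three concentrations of parent, and an inactive analog of similar lipophilicity, all in triplicate. Use probe at or below its EC50 with short irradiation, and quantify each modified peptide by targeted MS against its unmodified counterpart. Prioritize adducts that appear at low probe concentrations and fall progressively with parent but ignore the inactive analog. Keep unprotected adducts that label early and plateau as a second tier, because a weak, greasy parent can fail to displace the probe from a real site. Put nonsaturating ones last. Raw intensity is a poor guide, because alkyl diazirines favor acidic residues and peptides ionize differently.

Map both tiers onto a structure or predicted model, including neighboring subunits, and look for clusters within about 10 Å. Advance second-tier sites only when structural or functional evidence supports a pocket. Dock probe and parent and pick three or four likely contacts per pocket. The labeled residue is often only a bystander, a helical turn or two away, and a bulky substitution such as tryptophan in the cavity is usually more decisive than alanine. If a related subtype is insensitive, swapping the residues that differ is better still.

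Order the constructs together and screen them by transient transfection in a plate assay, using calcium, membrane potential dye or halide-sensitive YFP as the channel allows. Automated patch clamp or oocytes are better when kinetics matter or the dye signal is poor. Measure each mutant's agonist curve and test the modulator at a matched response level, so gating changes don't pass for lost binding. Include a modulator that acts elsewhere, and save manual patching for the best two or three mutants. If some modulation persists, revisit the second tier.

For confirmation, show that one functional mutant loses both modulation and photolabeling while retaining the labeled residue. With constructs and assays ready, this can take weeks instead of months. If the parent is too insoluble to compete, rely on the titration or agreement between two probes with different diazirine positions. If your receptor already behaves well on grids, cryo-EM with the parent may be faster still.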